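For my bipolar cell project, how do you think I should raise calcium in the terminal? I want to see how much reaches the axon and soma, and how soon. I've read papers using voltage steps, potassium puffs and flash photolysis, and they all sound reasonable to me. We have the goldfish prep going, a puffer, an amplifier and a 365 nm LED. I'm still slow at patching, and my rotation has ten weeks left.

I'd use potassium puffs on cells loaded with an AM dye. You have the equipment, and skipping patching should get you a dataset within ten weeks.

Load dissociated cells with 2 to 5 µM Fluo-4 AM for about 30 minutes at room temperature, then wash for 20. Puff Ringer containing 2.5 mM calcium and 50 to 60 mM KCl, replacing equimolar NaCl. Start with 100 ms at 2 to 3 psi, about 15 µm from the terminal. Image terminal, axon and soma together at 50 Hz or faster, and compare ΔF/F and onset times. Switch to Fluo-5F if the terminal saturates. A tiny somatic signal is plausible, since buffers and pumps limit spread.

The main trap is that depolarization reaches the soma electrically, so calcium there may have entered locally. Point the puff and bath flow away from the soma, and check the plume with dye. Then repeat in a nominally calcium-free bath with calcium only in the puffer, which confines entry to the terminal.

Voltage steps are better for precise timing and measuring calcium current, so add a few if you're ahead by week six. Use perforated patch if you also measure spread in those cells, since a whole-cell pipette can distort it by exchanging the cell's buffers for its own. I'd skip photolysis, which needs cage loading, focused UV and calibration.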